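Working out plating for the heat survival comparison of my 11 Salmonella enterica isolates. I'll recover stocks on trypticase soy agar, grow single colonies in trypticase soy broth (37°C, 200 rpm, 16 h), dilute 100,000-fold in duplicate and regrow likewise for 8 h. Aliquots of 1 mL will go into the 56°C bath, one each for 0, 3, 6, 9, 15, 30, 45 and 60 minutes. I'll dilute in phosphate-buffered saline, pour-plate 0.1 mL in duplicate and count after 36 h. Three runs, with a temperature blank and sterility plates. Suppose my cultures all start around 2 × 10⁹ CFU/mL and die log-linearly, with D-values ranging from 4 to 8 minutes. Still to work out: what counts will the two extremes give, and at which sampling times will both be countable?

Your cells restart at roughly 2 × 10⁴ CFU/mL and need about 17 doublings, or roughly six to seven hours. A slow isolate still growing exponentially would be more heat-sensitive, but all yours reach 2 × 10⁹, so they should be similarly placed in early stationary phase. In the bath, they take roughly a minute or two to warm, which delays killing slightly without changing the slope or the useful window. Chill tubes promptly on removal.

Survivors follow 2 × 10⁹ × 10^(−t/D). For D = 4, expect 3.6 × 10⁸, 6.3 × 10⁷, 1.1 × 10⁷ and 3.6 × 10⁵ CFU/mL at 3, 6, 9 and 15 minutes, then 63 at 30 minutes and effectively none afterwards. For D = 8, expect 8.4 × 10⁸, 3.6 × 10⁸, 1.5 × 10⁸ and 2.7 × 10⁷, then 3.6 × 10⁵, 4.7 × 10³ and 63 at 30, 45 and 60 minutes.

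At 25 to 250 colonies per plate, both extremes are countable at 0, 3, 6, 9 and 15 minutes. Centre your dilutions on 10⁻⁶, 10⁻⁶, 10⁻⁵, 10⁻⁴ and 10⁻³ for the sensitive isolate, and 10⁻⁶, 10⁻⁶, 10⁻⁶, 10⁻⁵ and 10⁻⁵ for the tolerant one. Only the latter remains countable at 30 minutes (10⁻³) and 45 minutes (10⁻¹), since 63 CFU/mL gives about six colonies undiluted.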